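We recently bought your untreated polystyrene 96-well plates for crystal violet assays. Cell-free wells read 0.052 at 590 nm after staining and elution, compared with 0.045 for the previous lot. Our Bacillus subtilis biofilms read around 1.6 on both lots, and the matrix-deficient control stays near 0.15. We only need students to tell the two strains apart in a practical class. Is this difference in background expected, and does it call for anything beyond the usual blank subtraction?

Yes, a difference of 0.007 is normal variation between lots or staining runs, and your usual blank subtraction is all you need. It amounts to about 0.5% of the gap between your two strains, which students should easily see by eye.

Have each group include three medium-only wells on their own plate, stain and elute them alongside the samples, and subtract the mean. Both lots are fine to use in the same class. Do remind students to rinse gently, as B. subtilis pellicles lift off easily, and that will affect their readings far more than the plate lot.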